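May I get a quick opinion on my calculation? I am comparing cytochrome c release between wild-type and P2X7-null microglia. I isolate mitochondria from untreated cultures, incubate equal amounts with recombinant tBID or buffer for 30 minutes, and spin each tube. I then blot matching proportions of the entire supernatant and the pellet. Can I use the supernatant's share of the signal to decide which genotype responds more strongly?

Yes, you can. Such ratios become unreliable when intact cells export cytochrome c, as amyloid-treated microglia appear to do through P2X7-dependent loading of microvesicles. That calls for measuring mitochondrial loss against untreated controls and collecting the vesicles. Your tubes contain isolated mitochondria, so there are no cells to shed anything, and the released protein stays in the supernatant you sample.

Calculate 100 × supernatant/(supernatant + pellet) from unsaturated bands. Subtract each genotype's buffer control, then report the difference between genotypes with a confidence interval across independent mitochondrial preparations.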